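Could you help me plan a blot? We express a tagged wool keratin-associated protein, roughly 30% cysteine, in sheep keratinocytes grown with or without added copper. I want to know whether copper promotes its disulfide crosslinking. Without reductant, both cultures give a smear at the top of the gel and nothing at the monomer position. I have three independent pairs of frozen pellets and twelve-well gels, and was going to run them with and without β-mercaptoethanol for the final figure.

Spend your next gel on a range of reductant doses. A subunit stays in that smear whether one disulfide holds it or ten, so extra crosslinking may be invisible. Complete reduction erases the difference too. Partial reduction should release lightly attached subunits first and let the cultures separate.

1. Lyse one pair without reductant, including 100 mM N-ethylmaleimide to limit disulfide formation during extraction.
2. Divide each lysate among SDS sample buffers giving 0, 1, 4, 10 and 30% final β-mercaptoethanol, working in a fume hood. Keep the high doses. Although 4% normally counts as fully reducing, it may be only partial with this much cysteine.
3. Match protein concentration and time in buffer, and heat every tube at 98°C for ten minutes.
4. Load copper and control side by side at each dose. Add a ladder, and put reductant-free untransfected lysate between the 0% pair and the rest, because reductant diffuses sideways. That fills twelve wells.
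5. Transfer the whole gel, wells included. For each lane, calculate oligomer/(monomer + dimer + oligomer).
6. Confirm that oligomer falls and monomer rises with dose. Choose a dose at which the control clearly shows both, fix it, and run your independent preparations there.

If copper promotes crosslinking, the treated cells should retain more oligomer across the informative doses. A pair that is all oligomer or all monomer tells you nothing about that question. Use the 30% lanes to compare expression only if the smear actually collapses.

These doses are an untested starting point, and the evidence behind the approach is limited, so your repeats matter. Thiol blocking alone might produce a measurable mixture at 0%, in which case you can simply compare those lanes. Otherwise, report resistance to reduction, which reflects crosslinking indirectly and does not give the oligomer fraction inside living cells.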